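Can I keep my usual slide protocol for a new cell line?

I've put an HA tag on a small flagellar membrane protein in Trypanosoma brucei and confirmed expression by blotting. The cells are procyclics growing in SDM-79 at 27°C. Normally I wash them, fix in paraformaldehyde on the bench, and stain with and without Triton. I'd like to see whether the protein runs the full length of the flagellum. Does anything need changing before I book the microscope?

Go ahead with your usual room-temperature fixation. Wash the cells, fix as you normally do, settle them on slides, block, and stain with and without detergent.

Fixation temperature is a particular concern in bloodstream forms. There, formaldehyde at 37°C can prevent antibodies from reaching proteins beneath the variant surface glycoprotein coat, apparently by cross-linking it into a layer that Triton cannot open. Those cells should be chilled and washed before fixation at 0°C. Yours are procyclic and have no VSG coat, so that reasoning gives you no cause to alter a working protocol.

Include the untagged parental line and image it at the same exposure, so you can recognize background from the anti-HA antibody. A flagellar marker and a phase-contrast image will help you judge whether the signal reaches both base and tip. Bear in mind which side of the membrane carries the tag, since a cytoplasmic tag should need permeabilization. If the parental cells are clean, interpret the distribution in the ordinary way.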